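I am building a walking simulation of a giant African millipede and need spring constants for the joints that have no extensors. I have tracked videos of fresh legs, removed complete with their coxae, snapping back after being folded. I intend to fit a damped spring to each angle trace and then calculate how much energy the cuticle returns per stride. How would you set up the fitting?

First establish that there is a spring to fit. A narrow coxa can trap hemolymph, which folding pressurizes, so your fit could credit the joint's cuticle with a hydraulic effect. Refilm matching bends without the coxa, then test single joints with both adjacent segments cut open halfway along. If extension slows sharply and isolated joints stay folded, model mainly pressure generated within the leg. If they remain fast, an elastic term is reasonable. This check is only qualitative, so obtain your constants from torque measured across angles at controlled pressures.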